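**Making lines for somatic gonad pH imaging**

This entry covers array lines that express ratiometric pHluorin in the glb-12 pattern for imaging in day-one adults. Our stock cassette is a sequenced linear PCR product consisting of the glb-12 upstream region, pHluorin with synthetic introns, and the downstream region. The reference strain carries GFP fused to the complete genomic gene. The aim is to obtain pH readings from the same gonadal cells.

Unlike the reference reporter, the stock cassette has no native glb-12 introns. These flanks need them for somatic gonad expression, even when synthetic introns are present, so always supply them at injection.

1. Amplify intron 1, introns 2 plus 3, and intron 4 from genomic DNA, and purify the three short products. Use all three, because it is not known which intron matters.
2. **Add each product at 2–6 ng/µL** to the cassette at 50 ng/µL. No recloning is required, probably because the pieces end up together in one array.
3. Include myo-2p::mCherry at 2.5 ng/µL to identify transgenic animals. Subtract the fragments from any carrier allowance to keep total DNA constant.
4. Make control lines without fragments, since the size of their effect has not been measured.
5. Compare at least ten animals from several lines with the controls and reference strain. Judge the somatic gonad directly, because a glow elsewhere does not establish expression there.
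6. Record pH only where that tissue is clearly fluorescent, because arrays are lost from some cells.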